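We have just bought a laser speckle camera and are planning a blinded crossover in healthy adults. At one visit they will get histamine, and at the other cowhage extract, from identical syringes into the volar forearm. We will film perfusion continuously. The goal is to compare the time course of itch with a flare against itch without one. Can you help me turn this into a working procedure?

Change the contents of the second syringe. Cowhage causes little flare on spicules, but once extracted and injected it produces a wide one, roughly tenfold larger in area. It apparently gains access to deeper mechano-insensitive C-fibres, and only a few need to fire. This happens in the skin, so a speckle camera will see it just as a Doppler scanner would, and both visits would show flare.

1. Use β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL for the no-flare visit, made up in synthetic interstitial fluid at pH 7.4. Both preserve your matching syringes. BAM8-22 can trigger some histamine release, but this dilute solution generally causes local colour at most.
2. Check where your concentrations came from. Recipes for coating spicules are 10 times stronger for β-alanine and 100 times stronger for BAM8-22. Do not substitute chloroquine, which flares and stings when injected.
3. Record a baseline over a field of about 4.5 × 4.8 cm, at your camera's recommended working distance.
4. Deliver 50 µL intracutaneously. Add a vehicle injection at a separate site on each visit, allowing at least 10 minutes between injections.
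5. While filming, obtain separate 0–10 scores for itch and pain every 10 seconds for 6 minutes.
6. Extract images at 1.5 and 3.5 minutes. In each, count the pixels that rise beyond baseline noise and multiply by pixel area. Classify the response by the larger figure.
7. Begin with about 1 cm² as the boundary for widespread flare. That value comes from laser Doppler work, so adjust it using your own vehicle and histamine recordings.
8. Run a few pilot sessions before randomising, and inspect any trial with spreading perfusion or peak itch under 1.

The basis for these doses is modest and confined to healthy adults. Repeat the pilot if you raise the dose or move to another body site.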